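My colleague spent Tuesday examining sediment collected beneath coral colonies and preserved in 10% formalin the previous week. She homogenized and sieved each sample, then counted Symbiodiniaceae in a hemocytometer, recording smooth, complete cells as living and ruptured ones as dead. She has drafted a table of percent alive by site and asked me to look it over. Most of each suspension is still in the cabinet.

Judging fixed cells by their outlines is customary, but it probably inflates these percentages because dead symbionts can remain complete. She should recount the leftovers after five minutes in 0.16% trypan blue. Reportedly, this fixative preserves the distinction: cells living at fixation stay golden-brown, and previously dead ones stain blue. Her table should then give brown cells as a share of both colors, with no new dives needed. As the technique is only lightly validated, she should first confirm that healthy and heat-killed symbionts separate after similar fixation and storage.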